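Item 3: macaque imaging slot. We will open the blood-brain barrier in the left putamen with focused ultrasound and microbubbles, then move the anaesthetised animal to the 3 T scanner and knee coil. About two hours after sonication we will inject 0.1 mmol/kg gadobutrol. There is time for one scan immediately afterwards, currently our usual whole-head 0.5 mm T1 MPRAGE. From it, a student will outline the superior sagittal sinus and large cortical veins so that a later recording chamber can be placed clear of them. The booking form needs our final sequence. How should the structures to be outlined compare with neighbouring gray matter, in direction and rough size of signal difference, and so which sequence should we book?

The relevant pool of gadolinium is the one in blood. A dose of 0.1 mmol/kg distributed through roughly 45 mL/kg of plasma starts near 2 mM, then falls as it enters the body's extracellular space. Whole-blood concentration over the next ten to twenty minutes should be around 0.3 to 0.6 mM. With a relaxivity near 4.5 per mM per second, blood T1 drops from about 1.7 seconds to 0.3 to 0.5 seconds. Gray matter, only a few percent blood, stays near 1.2 to 1.3 seconds. On an ordinary MPRAGE, that gap should make veins two to three times as bright.

Sonication hardly changes this comparison. The barrier will probably still be open at two hours, but the leaking volume is far too small to drain the blood pool, and the putamen lies well below the vessels being traced. Any incidental cortical leakage along the beam should look diffuse rather than tubular. The microbubbles will have cleared long before imaging.

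A half-millimetre acquisition is slow, but renal elimination takes on the order of an hour, so enhancement will outlast it. Falling concentration early in the scan may slightly alter edges without reversing contrast. Flow voids are chiefly a spin-echo concern, whereas this short-echo gradient readout preserves venous signal and allows little dephasing from deoxyhaemoglobin or gadolinium.

The dura also enhances and may blend with the sinus wall, but that slightly enlarges the outline, a harmless direction for chamber avoidance. The sinus and large veins, roughly one to three millimetres across, span enough voxels to trace. A dedicated venogram would add little for this purpose.

Book the usual whole-head 0.5 mm T1 MPRAGE immediately after gadobutrol. The sagittal sinus and large cortical veins should be clearly brighter than neighbouring gray matter, at roughly two to three times its signal. I am very confident of the direction and the sequence, and less sure of the exact ratio.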